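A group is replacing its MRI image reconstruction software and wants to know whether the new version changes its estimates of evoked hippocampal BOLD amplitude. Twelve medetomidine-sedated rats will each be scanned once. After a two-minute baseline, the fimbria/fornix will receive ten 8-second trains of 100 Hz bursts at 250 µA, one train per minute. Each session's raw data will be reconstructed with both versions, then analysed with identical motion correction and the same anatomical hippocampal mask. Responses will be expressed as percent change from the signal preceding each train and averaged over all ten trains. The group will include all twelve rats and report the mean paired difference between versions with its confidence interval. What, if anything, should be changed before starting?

Each rat supplies one set of raw data, and both software versions reconstruct it. Sedation depth, electrode placement, breathing and actual head movement are therefore identical on the two sides of every pair, and none can create a version difference independently of the software.

The stimulation gives me a moment's pause. Driving the fimbria/fornix at 100 Hz could provoke afterdischarges, and responses might shrink across trains or fail to recover within a minute. That would matter for a study of normal hippocampal physiology. Here both versions inherit the same trains and the same preceding baselines, so the comparison holds for this protocol. Very weak responses could hide a proportional bias, but I expect direct stimulation of this pathway to give a measurable signal, and I see no grounds for redesigning it.

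Further downstream, a uniform change in intensity scaling cancels in percent change. Different filtering or noise floors would not cancel, and could also nudge the motion estimates despite identical settings. Those are real consequences of switching software, though, and belong in the result. The one thing I would regard as misleading is a changed orientation or voxel grid that made the shared mask cover different tissue. That would be a bookkeeping error appearing as an amplitude change, and it is easy to see.

Twelve animals seems reasonable because pairing should remove most biological variation. Averaging the ten trains leaves the rat as the unit of analysis, and including everyone prevents exclusions from favouring either version. The interval will show how large an average shift remains plausible, which is what the group needs to know.

I would go ahead with the design unchanged, just overlaying the mask on both reconstructions of the first session to confirm alignment. Even a mismatch there could be repaired without rescanning. I am confident that the paired difference will fairly measure what the new version does to these estimates.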